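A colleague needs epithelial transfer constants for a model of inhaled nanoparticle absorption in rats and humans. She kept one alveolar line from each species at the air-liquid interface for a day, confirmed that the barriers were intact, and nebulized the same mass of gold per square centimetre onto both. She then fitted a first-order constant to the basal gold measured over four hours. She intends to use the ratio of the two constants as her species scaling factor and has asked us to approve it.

Measure the depth of liquid covering each line at exposure time before using that ratio. A day in air can leave one culture with several times more than another. Particles in the deeper layer start more dilute and farther from the cells, so her constants combine passage through liquid with passage through epithelium. The model could turn a feature of the cultures into a species difference.

She should prepare about ten spare inserts per line and pipette off their liquid without rinsing. Depth in µm equals 10 × volume (µL) / area (cm²), although films under about 10 µm need confocal imaging or an upper bound. After adding the nebulized depth, she can estimate starting concentration in µg/mL as 10 × dose (ng/cm²) / total depth (µm).

Next, she should extend the experiment to 24 hours, assaying two pooled apical rinses, cells and basal medium separately at each time. Prolonged apical retention followed by catching up in the deeper culture would implicate the liquid.

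That effect is plausible but unproven, and no validated correction exists. If depths differ, she should equalize them, recheck integrity and refit using new exposures.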